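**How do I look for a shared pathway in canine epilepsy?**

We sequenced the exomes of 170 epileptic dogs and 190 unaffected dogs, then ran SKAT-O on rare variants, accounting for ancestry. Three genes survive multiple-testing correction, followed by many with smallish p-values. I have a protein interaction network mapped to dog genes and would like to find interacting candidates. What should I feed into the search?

**Best answer:** Use HotNet2 with a short list that reaches past significance. Calculate Benjamini–Hochberg q-values across all tested genes and keep network genes with q < 0.5. If fewer than 20 qualify, as is likely, take the network's 20 smallest p-values. Score these as −log p and everything else as zero.

HotNet2 essentially filters your list by connectivity. Supplying only your three hits excludes weaker causal genes and may not run, while supplying 50 or 100 can make most reported genes false. Avoid local FDR inflection cutoffs too, because they are unstable.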